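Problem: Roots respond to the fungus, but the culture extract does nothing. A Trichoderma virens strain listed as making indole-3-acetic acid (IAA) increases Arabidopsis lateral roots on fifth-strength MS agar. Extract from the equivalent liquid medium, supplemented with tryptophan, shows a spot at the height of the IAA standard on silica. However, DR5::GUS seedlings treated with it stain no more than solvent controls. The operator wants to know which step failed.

A known producer can make no detectable IAA in dilute plant medium, even with abundant tryptophan, while still stimulating roots. The spot may be another metabolite, so repeating the same preparation will settle little.

Action: Run potato dextrose broth alongside the MS. Allow 48 hours of growth, then divide each culture between fresh media containing zero or 10 mM tryptophan for a further 48 hours. Extract all filtrates identically, including uninoculated and IAA-spiked media.

Spray the developed silica with van Urk and Salkowski reagents (1:3) and heat for seven minutes at 90°C. Score probable IAA only where height and colour match the standard and tryptophan strengthens the spot. Reject an off-colour spot that fades with tryptophan. Retest every extract on reporter seedlings for 24 hours, including pure IAA and solvent treatments.

Interpretation: Inactive pure IAA points to the reporter, and a lost spike points to extraction. If those controls work and only the broth culture is positive, nothing failed, and production in MS is undetected. Use mass spectrometry to seek traces, and remember that living roots might induce production.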